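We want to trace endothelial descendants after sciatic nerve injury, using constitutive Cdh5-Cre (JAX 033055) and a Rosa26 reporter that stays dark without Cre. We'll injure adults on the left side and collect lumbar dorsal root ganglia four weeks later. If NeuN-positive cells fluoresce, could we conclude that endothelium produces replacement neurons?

Reporter leak is the usual objection, but yours is silent without Cre. My concern is that ancestry is being inferred from a single identifying trait. Unrelated cells can share such a trait, and then inherit the wrong name. A dye fills three similarly placed neurons in two worm species, for example, yet probably not the same three.

In your experiment, neurons labelled long before surgery would look like the offspring of vessels, suggesting regeneration where none occurred.

This driver already marks nearly all dorsal root and nodose neurons in uninjured adults, though not sympathetic stellate neurons. Cdh5 is probably active briefly in the embryonic sensory lineage, and excision lasts for life. First count labelled NeuN-positive cells in several uninjured mice. Compare Tie2-Cre, which leaves dorsal root ganglion neurons unlabelled but also marks blood lineages. For the tracing itself, induce Cdh5-CreERT2 in adulthood, and verify that neurons are negative before injury.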